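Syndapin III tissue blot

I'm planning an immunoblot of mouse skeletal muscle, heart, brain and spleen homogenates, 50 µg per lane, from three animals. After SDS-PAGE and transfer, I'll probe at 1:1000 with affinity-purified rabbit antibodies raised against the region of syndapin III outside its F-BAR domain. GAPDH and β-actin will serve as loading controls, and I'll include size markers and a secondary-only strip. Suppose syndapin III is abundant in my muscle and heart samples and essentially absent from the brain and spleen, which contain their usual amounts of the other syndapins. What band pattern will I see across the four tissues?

The detail that matters is the antigen. Syndapins I, II and III are related, and brain is rich in syndapin I while syndapin II is widely expressed, so a cross-reacting antibody could put bands in your negative tissues. The secondary-only strip would not reveal that, because it tests only the secondary antibody.

For this to change the pattern, a substantial share of the antibodies would have to recognize sequences common to the family. Your antigen omits the conserved F-BAR domain, which makes up most of the protein. What remains includes the SH3 domain, which is also conserved, and the linker, which differs greatly among the three syndapins and offers the exposed, linear epitopes that work well on blots. Affinity purification also removes most unrelated serum antibodies. Some weak SH3 cross-reaction is possible, but it is unlikely to rival the signal from an abundant target at an exposure suited to the muscle lanes.

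You should therefore see a strong band at roughly 50 kDa in skeletal muscle and heart, and little or nothing at that position in brain and spleen, with the same pattern in all three animals. Blank brain and spleen lanes would themselves be good evidence that the antibodies discriminate, since those lanes contain the other syndapins. The secondary-only strip should be essentially clear.

GAPDH will run at about 36 kDa and β-actin at about 42 kDa, but they will not be even across tissues. GAPDH is usually strongest in skeletal muscle, whereas β-actin is strong in brain and spleen and weak in striated muscle, which mainly uses α-actins. That is normal with 50 µg in every lane. Between them, the two controls will confirm that all lanes were loaded and transferred, so you can read the blot as showing syndapin III in muscle and heart, with essentially none in brain or spleen.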